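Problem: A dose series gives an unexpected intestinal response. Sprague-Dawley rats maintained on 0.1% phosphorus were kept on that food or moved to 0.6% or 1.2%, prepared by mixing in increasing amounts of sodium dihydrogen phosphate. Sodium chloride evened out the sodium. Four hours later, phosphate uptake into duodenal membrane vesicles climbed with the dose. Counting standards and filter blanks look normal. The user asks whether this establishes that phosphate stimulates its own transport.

Repeat the series with all diets at one pH before attributing the trend to phosphate. Each increment of dihydrogen salt is also an increment of acid, reaching around 280 mmol per kilogram in the top diet. A tidy dose response therefore cannot separate the two, even with sodium held constant.

1. Use a salt mixture whose dibasic molar fraction is 1/(1 + 10^(pKa − pH)), taking pKa as about 7. At pH 7.2, the starting amounts per kilogram are 18.9 g K2HPO4 with 8.1 g NaH2PO4 for 0.6% phosphorus, and 41.3 g with 17.7 g for 1.2%.
2. Test all three finished foods in water slurries made to a single protocol. Correct any pH mismatch and measure again.
3. Total the sodium and potassium, then equalize them or provide control groups. The top blend contributes almost 2% potassium. Follow urine pH and blood bicarbonate too, since matching the food does not ensure matching metabolic acid loads.
4. Fix the meal schedule and sampling time across doses. A long fast can erase plasma phosphate differences while transport still differs.
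5. Work out the phosphorus each rat consumes on the switch day. Animals offered low phosphate may eat substantially more.
6. Look for reduced renal uptake and increased urinary phosphate as confirmation of loading. Assay transport directly instead of inferring it from transporter levels.
7. Include the old 1.2% food in the same run, with cations controlled. Stimulation by both 1.2% diets supports phosphate, whereas stimulation by only the old one points to its formulation.

Do not skip the last step. The rise seen with acidic food has not been reproduced with matched food, but that rests on small, separate studies with only one acute time point. Findings elsewhere are mixed, and no mechanism is known. Until you have checked, name the salt in your conclusion and limit the claim to vesicle uptake.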